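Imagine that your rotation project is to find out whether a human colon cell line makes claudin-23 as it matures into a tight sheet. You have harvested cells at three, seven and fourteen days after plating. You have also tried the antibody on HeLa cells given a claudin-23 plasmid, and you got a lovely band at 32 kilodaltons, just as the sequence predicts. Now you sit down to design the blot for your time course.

Where will you look? Most of us would look straight across from the HeLa band, and we might find nothing there. Claudins stick to one another, and some of those assemblies hold together even in SDS. In colonic cells, native claudin-23 can run at around 130 kilodaltons. Slice off the top of the membrane and you may have thrown your answer away.

So first, take your expectation from endogenous protein in the same cell type. Pencil in 130, with 32 as the monomer reference. Where there is no precedent, make no assumption.

Second, run and transfer everything from about 15 to 250 kilodaltons, and photograph the entire lane.

Third, give transfected cells their proper job. Claudin-free cells expressing one claudin at a time tell you which claudins the antibody sees. They cannot tell you where the native protein travels.

Fourth, and this is the step to remember, let depletion pick the band. Put your colon cells with a non-silencing control next to two independent knockdowns, or a knockout. Whatever fades is your signal, however high it sits, and staining at the junctions should fade too. Whatever survives a good knockdown is probably background.

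Fifth, match confluence and maturity between those control and knockdown lanes, because claudin-23 climbs as the cells differentiate.

Sixth, measure the validated bands across your time course, and report their sizes along with how you lysed, reduced and heated the samples.

Now, 130 divided by 32 is about four. Have you found a tetramer? Possibly, but other claudins might be in there, and membrane proteins often run oddly. Say that the band is knockdown-sensitive and consistent with an SDS-stable oligomer. And hold the number loosely. The evidence behind it is narrow, and plenty of claudins run as monomers, so repeat the check whenever you change cells or protocol.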